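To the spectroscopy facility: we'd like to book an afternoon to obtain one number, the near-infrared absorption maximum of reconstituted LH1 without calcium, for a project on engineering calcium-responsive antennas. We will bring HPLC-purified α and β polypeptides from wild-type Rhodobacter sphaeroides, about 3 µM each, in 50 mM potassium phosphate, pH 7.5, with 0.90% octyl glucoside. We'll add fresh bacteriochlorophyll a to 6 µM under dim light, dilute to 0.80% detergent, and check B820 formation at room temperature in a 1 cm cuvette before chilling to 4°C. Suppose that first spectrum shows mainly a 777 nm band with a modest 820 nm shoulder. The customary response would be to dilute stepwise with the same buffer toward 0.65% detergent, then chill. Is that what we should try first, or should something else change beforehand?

A dominant 777 nm band means that most of our bacteriochlorophyll is still monomeric, while the shoulder suggests that some has found polypeptide and formed B820. Octyl glucoside typically forms micelles above roughly 0.6 to 0.7%, so at 0.80% we still have micelles keeping the partners apart. Incomplete association is therefore unsurprising, but we should consider whether anything is wrong that dilution couldn't cure.

Could we simply have too much pigment? Each αβ pair binds two molecules, so 6 µM matches our 3 µM of each chain. Could the pigment be degraded? It is fresh and handled in dim light, and the usual oxidation product absorbs near 680 nm, so the band at 777 nm is no evidence of damage. Might dilution itself pull the subunits apart? Going from 0.80 to 0.65% lowers protein and pigment concentrations by only about 19%, while removing a much larger share of the micelles, so association should win.

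Leaving out calcium would matter if we were working with an antenna like that of Thermochromatium tepidum, whose large red shift depends on it. Wild-type Rhodobacter sphaeroides LH1 assembles without it, so neither its absence nor its tendency to precipitate with phosphate explains a weak shoulder. Our sample will also contain assemblies that a buffer blank lacks, and their scattering could tilt the baseline. That effect is usually small in the near infrared at these concentrations, and adding buffer gradually limits the risk of aggregation.

None of this gives us a reason to change the preparation. We should dilute stepwise with the same buffer, free of detergent, toward 0.65%, stop when the 820 nm band no longer gains on the 777 nm band, then chill to 4°C and read the maximum once it settles, probably near 870 nm. We can be confident that this is the right first move.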